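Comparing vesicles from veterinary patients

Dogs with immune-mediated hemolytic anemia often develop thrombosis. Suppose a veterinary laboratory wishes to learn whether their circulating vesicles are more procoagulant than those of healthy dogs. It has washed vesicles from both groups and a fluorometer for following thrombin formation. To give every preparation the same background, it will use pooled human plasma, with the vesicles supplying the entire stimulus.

The assay must be designed around its weakest samples. Phospholipid and corn trypsin inhibitor are withheld because they obscure vesicle activity, yet tissue factor pathway inhibitor (TFPI) in the pool continues to oppose initiation. Weak preparations consequently tend to produce irreproducible traces that outlast the recording. These have no calculable endogenous thrombin potential, and their peaks lack the alpha-2-macroglobulin correction.

The remedy is antibody blockade of TFPI. The antibody must match the plasma, so inhibitory anti-human TFPI is appropriate here. Incubate it with the thawed pool for 15 minutes at 37°C, taking 100 µg/mL as the starting point for titration. Use this plasma in all wells, including calibrators, and record for 90 minutes.

Such sensitive plasma needs careful collection to keep the blank flat. Draw it into citrate tubes selected for low contact activation, discard the first tube, centrifuge twice at 2,000 g for 15 minutes, and freeze at −80°C.

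Support comes from limited work with human vesicles. Before comparing dogs, establish that healthy canine preparations give complete curves and treated blanks give none.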